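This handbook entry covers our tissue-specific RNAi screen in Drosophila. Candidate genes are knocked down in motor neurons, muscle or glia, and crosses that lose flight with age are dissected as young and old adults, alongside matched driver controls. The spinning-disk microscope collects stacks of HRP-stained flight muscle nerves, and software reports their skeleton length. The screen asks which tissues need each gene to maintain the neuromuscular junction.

1. Include Synapsin and dPak antibodies in every stain, because HRP also outlines branches whose synapses have deteriorated.
2. Segment boutons from HRP only, so that those lacking markers still count.
3. Report the percentage carrying each marker, using cutoffs fixed on young controls. These percentages track decline more consistently than skeleton length does.
4. Call hits where the percentages drop further with age than in driver controls, since controls age too.
5. Never filter on shortening. Failing arbors may grow, shrink or stay level, depending on the perturbation and genetic background.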